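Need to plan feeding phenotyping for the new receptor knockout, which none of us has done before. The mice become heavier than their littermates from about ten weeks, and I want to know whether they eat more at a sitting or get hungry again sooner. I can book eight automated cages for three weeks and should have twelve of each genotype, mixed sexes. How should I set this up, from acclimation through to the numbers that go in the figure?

Run three one-week cohorts of eight, balanced for genotype and sex, ideally at seven to eight weeks old, before weight confounds intake. Acclimate them to single housing and matching feeders for a week beforehand, then allow three days in the cages and record four. Keep their usual diet, weigh them at entry and exit, and check spillage daily.

Export raw events. Start by defining meals as at least 0.02 g, separated by five minutes, and confirm that conclusions hold at ten.

Plot daily intake, meal size, meal number and intermeal interval, split by light phase, with one point per mouse and sexes marked. Larger meals suggest weaker satiation, while shorter pauses at similar gut fullness suggest earlier hunger. Minutes per gram ignores leftover food, so regress pauses on fullness, estimated by carrying earlier meals forward with square-root emptying. This is tentative in mice, so check the fit in your wild types. If intake matches, measure energy expenditure and body composition next.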